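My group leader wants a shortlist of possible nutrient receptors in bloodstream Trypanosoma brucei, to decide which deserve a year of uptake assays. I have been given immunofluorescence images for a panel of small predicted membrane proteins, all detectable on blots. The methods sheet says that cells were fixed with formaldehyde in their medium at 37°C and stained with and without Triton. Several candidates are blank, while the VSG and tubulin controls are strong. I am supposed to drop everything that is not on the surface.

I should restain the panel on cells chilled first and fixed at 0°C before dropping anything. A small receptor could well sit below the top of the VSG layer, and warm formaldehyde seems to stitch that layer shut. Dissolving membranes with Triton will not undo the cross-links. The present images could therefore eliminate the very candidates we want, while both controls look perfect.

I will start with the rotor at 4°C and two solutions on ice: 6% paraformaldehyde, and pH 7.5 PBS supplemented with 40 mM sucrose and 10 mM glucose, since cells short of energy can lose their coat. Each culture gets five volumes of ice-cold buffer immediately, followed by a cold spin, removal of the supernatant, and another cold wash for residual serum. Only after gently resuspending the pellet in ice-cold buffer will I add an equal volume of fixative. That makes 3%, which stays on for 10 minutes at 0°C. After two further cold washes, the cells go onto poly-lysine. I can then work at room temperature, blocking for an hour with 5% BSA and 0.1 M methylamine before staining.

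Every candidate needs a matching 37°C preparation, with both preparations split into no detergent and 0.1% Triton, and all imaged identically. I will shortlist those that stain in all four conditions, like VSG, and those that need cold fixation but no detergent, like ISG-70, which I must add as a control. Those that need detergent, like tubulin, probably have internal epitopes. Anything still blank stays unresolved.

Before we commit the year, I want null mutants to establish specificity where feasible, fluorescent fusions to check for movement during cooling, and non-penetrating labelling to confirm surface exposure. Evidence for this masking is narrow and the explanation is unproven, so each antibody needs its own comparison. Staining after cold fixation also cannot tell me what is accessible on a living cell.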